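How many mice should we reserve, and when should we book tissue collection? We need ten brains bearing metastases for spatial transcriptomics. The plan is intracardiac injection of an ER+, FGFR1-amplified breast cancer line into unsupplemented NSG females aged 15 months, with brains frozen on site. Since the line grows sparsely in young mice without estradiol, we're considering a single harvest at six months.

Best answer: Both decisions rest on growth behavior borrowed from another type of host. A restraint that keeps cells quiet in one animal may be weak in another, and any calendar built on it inherits the error.

You are counting on low estrogen to keep the mice well while brain lesions enlarge. At this age, tumors elsewhere could force euthanasia before your booking, costing you the tissue.

Old mice can support such lines in the body as well as the brain without estradiol. This remains unexplained, and ovariectomy won't buy you time. Plan for systemic disease in most or all, image head and body separately, and be ready to freeze each brain whenever a humane endpoint is reached over several months.

For numbers, divide the brains needed by survival times incidence among survivors. Allowing for age-related deaths, start with 0.65 and 0.8. That means 20 mice for an expected ten brains, or 25 for 90% assurance. These figures are thinly supported, so use an aged pilot to adjust them and to find a harvest window before body burden becomes limiting.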